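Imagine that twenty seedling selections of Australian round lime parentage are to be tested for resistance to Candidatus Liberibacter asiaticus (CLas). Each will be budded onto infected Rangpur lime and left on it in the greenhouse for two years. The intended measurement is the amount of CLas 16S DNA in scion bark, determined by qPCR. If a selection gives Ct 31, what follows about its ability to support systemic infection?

The scion remains connected to an infected rootstock throughout the test. CLas travels in phloem sap, so the stem has a standing outside supply of bacteria. Since qPCR detects DNA regardless of viability, the bark signal is the sum of DNA from live cells and DNA from dead ones.

A Ct of 31 could therefore reflect systemic infection, imported bacteria that died, or live patches in a partly resistant stem. The last two are possible explanations for something that does occur: several Oceanian genotypes grown this way have positive stems, some to the tip, with negative leaves, negative regrowth and no budwood transmission.

A useful test must measure what systemic infection adds, and sweet orange shows three such things. Infection reaches leaves, so test midribs for 24 months. It travels with budwood, so graft two 3–5 cm apical pieces onto healthy sweet orange, tip-prune at three months, and test 4–6 leaves at 12 and 24 months. It enters new growth, so finish by cutting to 5 cm above the union and testing 5–10 new leaves after 30 days.

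Keep the selection, and assign its class from those three measurements, run in parallel on sweet orange controls.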